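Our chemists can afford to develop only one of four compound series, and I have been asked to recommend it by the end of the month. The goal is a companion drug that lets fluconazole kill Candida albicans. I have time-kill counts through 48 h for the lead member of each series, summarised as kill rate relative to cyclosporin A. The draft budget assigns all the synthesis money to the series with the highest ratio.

That ratio could send our money to a series whose survivors grow back. Cyclosporin combinations can themselves recover by day three, so outpacing them establishes little. Evidence on such recovery is limited, and I need to test our leads directly.

Before recommending anything, I will rerun all four in replicate, plating washed cells daily through 72 h. I will back the largest log₁₀ drop from the start to 72 h, looking for at least three logs. Leads below detection tie and get retested at lower doses. Efficacy in animals remains a separate question.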